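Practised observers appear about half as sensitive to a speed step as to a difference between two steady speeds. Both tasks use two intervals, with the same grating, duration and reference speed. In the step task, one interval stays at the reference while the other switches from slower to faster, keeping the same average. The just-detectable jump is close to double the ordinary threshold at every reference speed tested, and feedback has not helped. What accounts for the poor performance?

The factor of two most likely comes from how the step is measured, and your observers are performing about as well in both tasks.

Suppose the reference is 10 deg/s and observers can just distinguish it from a steady 11 deg/s. A jump of the same size with its average preserved runs from 9.5 to 10.5, so it never differs from the comparison interval by more than 0.5. To differ by 1 deg/s throughout, it must run from 9 to 11, which you record as twice the threshold. Anyone comparing the intervals' start or end speeds with ordinary sensitivity needs that doubled jump. This also explains why the ratio holds across speeds and why feedback does nothing.

Replot both thresholds as the speed difference between the two intervals, divided by the reference speed. That means halving the jump and keeping the full difference for the steady task. Then calculate each observer's ratio and put a confidence interval on the mean log ratio. If the ratios sit close to one, there is no deficit left to explain.

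If a reliable excess remains, the likeliest cause is temporal integration blurring the two speeds together. Try doubling the duration in both tasks, aiming for at least 300 to 500 ms per segment, which should shrink the excess. The other candidate is uncertainty about when the switch occurs, which you can reduce with a click at the midpoint of both intervals.

For a direct check, run steady differences and steps of twice their size at five to seven levels, with about 40 trials per level in alternating blocks. The psychometric functions should overlap on the rescaled axis. Keep the grating's phase continuous at the switch so that a position jump cannot give it away.

Overlap would not tell you whether observers see the step itself. To isolate that, vary the base speed between intervals enough to make comparing start or end speeds useless.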